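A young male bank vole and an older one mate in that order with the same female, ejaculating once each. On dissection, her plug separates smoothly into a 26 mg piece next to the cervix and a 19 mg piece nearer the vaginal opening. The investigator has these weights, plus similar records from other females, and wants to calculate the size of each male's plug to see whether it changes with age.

A cleanly separated cervical piece can contain material from both males. Let A and B be the masses deposited by the first and second males. Suppose an amount d of the first plug is lost, and an amount x of the second joins the cervical piece. Even if all of the second plug is recovered, the measured masses are:

Cervical mass C = A − d + x

Rear mass R = B − x

Thus B = 19 + x, while the first male's retained material is 26 − x. Assignment by position assumes x = 0, understating one and overstating the other equally. Adding the equations gives A + B − d = 45 mg, which identifies neither male's deposit. The scant evidence provides no standard value for x.

Accordingly, record both pieces and their total, enter A and B as missing, and report how many such cases you exclude.

Removing the rival eliminates both mixing and displacement. Compare ages by weighing plugs from single matings after at least a week's rest, or use seminal vesicle mass after verifying that it predicts those weights in your animals.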